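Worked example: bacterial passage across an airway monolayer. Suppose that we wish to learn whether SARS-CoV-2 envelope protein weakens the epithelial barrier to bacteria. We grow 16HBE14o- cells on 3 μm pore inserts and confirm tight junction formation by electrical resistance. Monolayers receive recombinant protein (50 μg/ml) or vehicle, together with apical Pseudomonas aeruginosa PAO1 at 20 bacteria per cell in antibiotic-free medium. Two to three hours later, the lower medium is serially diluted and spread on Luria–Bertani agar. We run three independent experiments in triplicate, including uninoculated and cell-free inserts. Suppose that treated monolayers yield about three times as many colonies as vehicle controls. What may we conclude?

Let's work out what a colony in the lower chamber represents. A bacterium has crossed the monolayer and filter, or descends from one that did. The cell-free inserts show us that the filter allows passage, and the uninoculated inserts check for contamination.

Could we simply be counting passage through holes left by dead cells? Pseudomonas can kill epithelium, but PAO1 lacks the rapidly lytic effector ExoU, and two to three hours at 20 bacteria per cell is a fairly short exposure for a confluent, polarised layer. Widespread killing is unlikely, and both groups receive the same inoculum. The protein might add some injury, and even a few gaps could matter when baseline passage is low. However, that would still be a protein-dependent weakening of the barrier. It would change our explanation of the route, while leaving the answer to our question intact.

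Could the protein instead make the bacteria multiply faster? A threefold difference requires about 1.6 extra doublings. With a doubling time of roughly 40–60 minutes, we have only about two to four doublings in the whole assay, so growth would need to accelerate substantially. Adding 50 μg/ml of protein to an already nutrient-rich medium is unlikely to do that. Ordinary growth in the lower chamber occurs in both groups, although it means that colonies are not an exact count of crossings, and earlier crossing also raises the yield.

We may conclude that the envelope protein preparation weakens this monolayer's barrier to PAO1, giving about three times as many viable bacteria in the lower compartment under these conditions. We have not shown that they pass specifically through opened tight junctions, which would need junction imaging and a cell death measurement at the same time point, or that the effect occurs in an infected airway.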